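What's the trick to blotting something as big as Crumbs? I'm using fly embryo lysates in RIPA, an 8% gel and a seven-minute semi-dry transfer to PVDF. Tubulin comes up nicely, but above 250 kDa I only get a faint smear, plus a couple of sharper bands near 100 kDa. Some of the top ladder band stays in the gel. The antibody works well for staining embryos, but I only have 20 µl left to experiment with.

Switch to a wet transfer, since the ladder left in your gel suggests that much of the Crumbs is staying there too. Use a 3 to 8% Tris-acetate gel or a 6% Tris-glycine gel, then transfer to 0.45 µm PVDF overnight at 30 V and 4°C in Towbin buffer with 10% methanol and 0.05% SDS.

If the signal remains poor, consider these causes:

- Proteolysis could explain the smear and smaller bands. Homogenise dechorionated embryos directly in SDS sample buffer, and compare with cold RIPA containing fresh protease inhibitors.
- Boiling can aggregate large membrane proteins. Heat at 70°C for ten minutes with fresh DTT instead.
- The 100 kDa bands may be cross-reactions. Genuine products should weaken in crumbs mutant or knockdown embryos.

Crumbs is heavily glycosylated, so expect a somewhat broad band even when everything works.

Optimise the transfer before spending any antibody, using Ponceau on the membrane and Coomassie on the gel. Then load 30 to 50 µg per lane and probe a narrow strip overnight at 4°C in a sealed bag. One millilitre at 1:1,000 costs only 1 µl, and you can usually reuse it. If good transfer still gives nothing, the antibody may recognise denatured protein poorly, so try anti-GFP on an endogenously tagged Crumbs line.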